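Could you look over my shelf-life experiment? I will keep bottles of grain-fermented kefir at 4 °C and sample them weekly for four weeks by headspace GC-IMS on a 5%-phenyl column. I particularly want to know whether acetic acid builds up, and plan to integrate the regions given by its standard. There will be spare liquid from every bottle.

Grain-fermented kefir can carry ethyl acetate and diacetyl, which on one instrument occupy three acetic acid positions while hundreds of mg/L of acid can leave no trace. This differs among labs and isn't intrinsic to your column. Check separate standards of all three, and assay every bottle. Where comparable bottles with as much acid or more lack the peaks, tentatively reassign those matching the aroma standards. If, and only if, peaks coincide, separate diacetyl with a drift tube near 120 °C or try a polar column, then rerun the standards. Start your storage curve from the assays.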